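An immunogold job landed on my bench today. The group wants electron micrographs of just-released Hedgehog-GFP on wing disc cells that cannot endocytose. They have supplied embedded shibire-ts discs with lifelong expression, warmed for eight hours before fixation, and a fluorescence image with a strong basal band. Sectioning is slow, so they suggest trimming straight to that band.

Gold will label old and new protein alike. Basal buildup follows constitutive expression, whereas Hedgehog induced with the block forms apically biased puncta without it, so I could trim away much of my target. I will request Gal80ts, shibire-ts discs with Dynamin restored in the source, moved from 18°C to 32°C for eight hours. I will section from lumen to base, alongside uninduced, unblocked and constitutive controls. Because the apical preference is only qualitative, I will check confocal side views of sibling discs before cutting.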